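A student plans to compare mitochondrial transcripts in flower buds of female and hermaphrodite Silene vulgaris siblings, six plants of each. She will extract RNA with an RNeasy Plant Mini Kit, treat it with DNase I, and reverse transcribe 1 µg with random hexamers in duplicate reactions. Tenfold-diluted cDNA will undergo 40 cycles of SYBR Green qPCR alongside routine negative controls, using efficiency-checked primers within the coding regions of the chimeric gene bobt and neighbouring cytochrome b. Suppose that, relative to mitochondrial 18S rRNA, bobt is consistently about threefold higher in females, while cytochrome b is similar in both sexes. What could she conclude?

Random hexamers copy RNA regardless of polyadenylation, so qPCR measures steady-state mitochondrial transcripts relative to mitochondrial rRNA. Coding-region primers would also amplify surviving mitochondrial DNA, but this would have to rival the cDNA in abundance to create a threefold difference. That is unlikely after column purification and DNase treatment, and routine controls lacking reverse transcriptase would reveal it.

She can conclude that bobt transcripts are about three times as abundant in female buds. Unchanged cytochrome b indicates a specific difference, with no general rise in mitochondrial mRNA. This supports bobt as a candidate cytoplasmic male sterility gene, perhaps suppressed by a nuclear restorer in hermaphrodites, although it does not establish causation.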